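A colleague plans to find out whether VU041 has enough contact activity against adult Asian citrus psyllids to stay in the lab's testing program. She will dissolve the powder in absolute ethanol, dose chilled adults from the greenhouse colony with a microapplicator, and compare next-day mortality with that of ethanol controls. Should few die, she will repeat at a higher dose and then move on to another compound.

The plan needs one important change, which is to include 0.01% Tween-80 in every dose and control. VU041 is lipophilic and can appear inactive against these adults without surfactant. With it, topical potency is more than ten times greater. Her higher-dose repeat is no safeguard, since even much higher doses can fail in solvent alone, and healthy ethanol controls would give no hint that anything was wrong. The benefit is established for this compound and species, so she can adopt the following procedure directly.

1. Measure 100 µL of Tween-80 and bring it to 10 mL with absolute ethanol. Dilute this stock a hundredfold in ethanol to obtain the 0.01% vehicle.
2. Dissolve VU041 in the vehicle at 1.5 mg/mL.
3. Make four serial threefold dilutions using the same vehicle. Plain ethanol would dilute the surfactant along with the compound.
4. Chill the adults and place 200 nL on each abdomen. The five solutions deliver 300, 100 and approximately 33, 11 and 3.7 ng. Treat ten insects per dose in each of three cohorts.
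5. Give control insects in every cohort 200 nL of the vehicle, including its Tween-80. Their mortality should be below 10%.
6. Count deaths at 24 hours. Correct them as (T − C)/(1 − C), where T is the proportion dead after treatment and C is the proportion dead among controls.
7. Fit the dose–response curve, and report the median lethal dose together with the vehicle, because the estimate depends heavily on it.

If the compound unexpectedly still fails, a different carrier would be reasonable to try, as would injection, which bypasses the cuticle. She should replace the ethanol-only run with this one and decide VU041's place in the program from the curve obtained with Tween-80.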